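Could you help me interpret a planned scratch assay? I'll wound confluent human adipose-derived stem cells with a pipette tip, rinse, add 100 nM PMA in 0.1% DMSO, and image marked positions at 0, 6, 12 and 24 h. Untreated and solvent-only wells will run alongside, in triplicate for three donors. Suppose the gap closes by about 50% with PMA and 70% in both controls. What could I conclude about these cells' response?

My first thought is whether the wider gap could reflect dying cells. Closure of 50% against 70% means that the treated cells recovered about 30% less area. For death to explain that, I would expect substantial loss or injury at the edge and in the sheet behind it. PMA at 100 nM for a day is a common way to activate protein kinase C, and mesenchymal stromal cells generally tolerate it. Serious toxicity would also show up in the 6, 12 and 24 hour images as floating cells and holes in the monolayer. I think it is an unlikely explanation, although PMA may well change cell shape without killing anything.

Next I wonder about division, since a scratch fills by both movement and proliferation, and PMA can affect either. These cells typically take roughly two days or more to double, and they start out confluent, so growth should contribute only modestly within 24 hours. PMA would have to remove a contribution worth 20 percentage points of closure, which seems too much. The early images help here, because a lag already visible at 6 or 12 hours would be hard to attribute to division.

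The agreement between untreated and solvent wells tells me that DMSO isn't responsible, and imaging marked positions lets each gap be compared with its own starting size.

I would conclude that continuous exposure to 100 nM PMA slows scratch closure by these cells, by about 20 percentage points or roughly 30% relative to controls, most likely through reduced migration into the gap. The assay doesn't say whether they move more slowly, grip more tightly or travel less directly, but the inhibition of closure is a sound reading.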